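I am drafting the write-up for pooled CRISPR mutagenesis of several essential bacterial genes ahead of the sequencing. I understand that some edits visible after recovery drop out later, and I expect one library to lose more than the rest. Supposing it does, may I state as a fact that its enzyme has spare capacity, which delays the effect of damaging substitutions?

No, offer that only as a possibility. Deeper sequencing may also keep declining variants visible longer, and losses aren't directly comparable when library size and depth differ. You can say plainly that some edits disappear with growth, making early tolerance estimates higher, more so in some libraries. Passage every library about 15 more generations, check that dropout levels off, and compare at equal reads per variant. That endpoint is usable, but isn't established as more accurate and may exclude viable slow growers. Report tolerance there, give the drop since recovery, and leave the cause open.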